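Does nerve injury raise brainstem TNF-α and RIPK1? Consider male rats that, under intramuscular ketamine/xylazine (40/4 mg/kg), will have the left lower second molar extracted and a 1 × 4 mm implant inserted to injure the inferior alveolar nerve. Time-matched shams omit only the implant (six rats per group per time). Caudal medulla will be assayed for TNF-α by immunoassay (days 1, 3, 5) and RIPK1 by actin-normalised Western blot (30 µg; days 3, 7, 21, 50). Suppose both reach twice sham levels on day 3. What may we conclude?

Several steps could affect brainstem inflammation besides the intended injury. Ketamine can dampen cytokine production, intramuscular injection irritates muscle, and extraction damages pulpal and periodontal afferents that project to the caudal medulla. However, the shams receive all of these and are sampled at the same times. The anaesthetics also act for hours, whereas the comparison is made on day 3. To create a twofold difference, these shared steps would have to differ substantially between groups, and nothing in the design suggests that they do.

The implant is the unshared step, and it also compresses bone and leaves a foreign surface in the socket. That could add some inflammatory input. However, the assayed tissue is remote from the socket, and the shams already have a bony wound. Local irritation would have to double medullary proteins on top of that wound, which is less plausible than the central response to directly injuring a major trigeminal branch. Checking implant position at dissection would support the attribution.

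Actin normalisation could mislead if glial activation changed actin abundance, but a false doubling would require actin to halve within equal 30 µg loads. That is unlikely in bulk medulla and would not explain the separate TNF-α immunoassay result.

The supported conclusion is that implant-induced inferior alveolar nerve injury raises caudal medullary TNF-α and RIPK1 protein about twofold on day 3, beyond any effect of anaesthesia and extraction. The other time points will show how long each increase lasts. These measurements establish abundance, so showing that TNF-α drives RIPK1, that the kinase is active, or that either causes pain would require phosphorylation measurements and inhibition experiments.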